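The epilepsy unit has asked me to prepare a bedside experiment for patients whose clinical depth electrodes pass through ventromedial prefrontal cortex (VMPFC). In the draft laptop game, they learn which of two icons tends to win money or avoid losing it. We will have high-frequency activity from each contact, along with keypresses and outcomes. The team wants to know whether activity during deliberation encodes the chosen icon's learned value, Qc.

Regressing power on Qc alone would leave a rival explanation untested. As Qc grows, patients become surer of their choices, and confidence also correlates with VMPFC activity. Faster recordings cannot separate Qc from something I never measured. Above all, I need trial-by-trial ratings competing with Qc in one model.

I will show the icons for 1.5–3.5 seconds and reveal the key assignment after a jittered gap, keeping movement apart from evaluation. Before each outcome, patients will rate their chance of having chosen the better icon from 50% to 100%, starting from a random, recorded cursor position. To encourage honesty, I will draw r between 50% and 100% on random trials. Ratings of at least r earn a bonus if the choice was correct, and lower ratings earn it with probability r.

Sloppy values would hand confidence an easy victory. I will therefore compare plain Q-learning with versions having context-relative outcomes and separate rates for confirming and disconfirming feedback, then verify that the best reproduces the learning curves.

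My model needs cue, response, rating and feedback events, with response side, cursor displacement and prediction error attached to the last three. Initially, the cue gets Qc, unchosen value (Qu) and any context value, to establish the usual effect.

Next comes the real test, with Qc and confidence entered together, unorthogonalised, across all conditions. I will z-score both within patient and run, which makes the slopes comparable and preserves gain–loss differences. After averaging over anatomically selected contacts per patient, I will test each slope against zero and compare them by paired t-test. Qc must survive before I claim value coding beyond confidence.

Finally, I will check how strongly the predictors correlate, refit by condition, and see whether power follows |Qc − Qu| and the previous rating, as a confidence signal should.

I cannot assume that electrodes will behave like fMRI. Both signals may be present, ratings may reflect internal value better than my estimates, and asking for them may itself change the activity.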